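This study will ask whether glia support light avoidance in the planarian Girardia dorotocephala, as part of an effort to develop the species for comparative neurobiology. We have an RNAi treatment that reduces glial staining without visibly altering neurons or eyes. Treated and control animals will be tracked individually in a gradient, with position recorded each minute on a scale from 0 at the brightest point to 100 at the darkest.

The primary outcome will be (treated after − treated before) − (control after − control before), measured around a sustained challenge, because rested performance can conceal the effects of glial loss. Animals will be assayed, shaken continuously under direct light, and immediately reassayed. Since settings are unvalidated in this species, we will pilot 20 minutes at 50 rpm and reduce the load if controls deteriorate. The model will account for animal and batch and retain worms that never reach darkness. A negative estimate will indicate impairment brought out by prolonged stimulation.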